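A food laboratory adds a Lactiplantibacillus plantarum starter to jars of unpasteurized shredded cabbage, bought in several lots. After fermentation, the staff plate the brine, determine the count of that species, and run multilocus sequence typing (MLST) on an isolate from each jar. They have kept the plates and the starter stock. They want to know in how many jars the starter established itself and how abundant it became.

Begin with where colonies come from. Let S be the starter's count and R the count of L. plantarum descended from cells already on the cabbage. The plate measures T = S + R. If residents suppress the starter, S can be zero while T remains large. Every jar could therefore be positive although the starter failed in all of them.

Now add a typing test. If a fraction q of resident cells share the starter's type, the expected matching fraction is m = (S + qR)/T, so Tm = S + qR. This equals S only when residents are absent or the test distinguishes them. MLST reads a few conserved genes, so q can be 1. Every colony then matches, however many you type.

The procedure follows from removing qR.

1. Learn whether residents exist by culturing every lot before adding starter, and save the isolates. One lot cannot speak for another. Analyze lots with residents separately.
2. Ferment uninoculated jars from each lot, because initially rare residents can escape screening.
3. Bring q close to zero, which matters most. Use whole-genome comparison or a marker verified to separate the stock from residents. Finished jars without baseline samples need this resolution too.
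4. Choose the sample size. A random colony misses a strain at frequency f with probability 1 − f, so n colonies miss it with probability (1 − f)^n. For 95% detection, n must be at least ln(0.05)/ln(1 − f), which rounds up to 14 when f is 0.2.
5. If k colonies match, estimate S as Tk/n. Report the proportion of jars with confirmed starter.

The practical warning comes from limited observations in purchased mice, whose resident Staphylococcus aureus can share ST8 with an inoculum. The algebra carries over, but only typing your cabbage isolates will show whether they share the starter's sequence type.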